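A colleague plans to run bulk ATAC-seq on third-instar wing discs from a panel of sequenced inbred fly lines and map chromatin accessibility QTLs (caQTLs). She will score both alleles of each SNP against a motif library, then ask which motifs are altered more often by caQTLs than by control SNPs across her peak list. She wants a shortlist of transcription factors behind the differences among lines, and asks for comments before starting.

The most useful change is to repeat the motif test within the accessible regions characteristic of each cell population, taking both caQTLs and controls from those regions. In the eye-antennal disc of inbred flies, this returns dozens of motifs that one test across all peaks misses. Whether the wing disc behaves that way is an open question, but it too contains mixed cell types, so her shortlist could be incomplete. I recommend these steps.

1. Obtain a separate single-cell ATAC atlas of the wing disc. Run cisTopic to find topics, which are groups of co-accessible regions, and binarize them at 0.985 to make region sets.
2. Draw 40,000 control SNPs at random from across the sets, using SNPs with an accessibility association FDR above 0.95.
3. Count a motif as altered when the alleles differ in Cluster-Buster score by more than 3 in either direction.
4. In each set, compare altered and unaltered counts for caQTLs and controls with Fisher's exact test. Use only that set's controls, or its ordinary motif content could look like enrichment.
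5. Correct over all motif and set combinations, and merge similar motifs into families.
6. Retain the planned pooled test, which also covers caQTLs outside every topic.

Thousands of redundant motifs tested repeatedly get many chances to pass, so she should check any gain. She should keep one caQTL per peak and rerun both tests with one cutoff and control pool, still restricting controls by set. She then counts the families found only within sets and repeats that count on about 100 shuffles of peaks among sets. Each peak carries its caQTL and controls along, and set sizes and caQTL counts stay similar.

If the real sets add clearly more families than the shuffles, she should shortlist the extras as candidates for binding or knockdown experiments. Otherwise, she should build her shortlist from the pooled result.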